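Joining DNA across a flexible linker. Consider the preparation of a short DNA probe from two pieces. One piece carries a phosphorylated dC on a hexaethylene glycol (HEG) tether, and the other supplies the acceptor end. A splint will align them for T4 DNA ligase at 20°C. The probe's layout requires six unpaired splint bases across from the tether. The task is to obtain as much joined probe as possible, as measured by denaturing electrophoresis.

Make all six unpaired bases thymidines. It is tempting to treat this stretch as inert padding, but six adenines in the same position lower the amount of product roughly 10- to 40-fold, according to the length of incubation. Adenine runs probably remain stacked, keeping the junction farther away than the tether can stretch, whereas thymidines can loop aside.

Where the layout is unrestricted, two thymidines are the standard choice and give about 90% ligation in six hours. A longer thymidine spacer needs more time, and 20 hours gives high yields with up to six bases.

The reaction contains 3.3 µM phosphorylated substrate, 1.25 equivalents of splint, 1.25 equivalents of acceptor and 4 µM ligase. ATP must not exceed 33 µM, since the customary 1 mM reduces yield and leaves adenylate, visible about one nucleotide above the substrate band. A parallel reaction on a mismatched splint tests the specificity of joining.

This probe should therefore be assembled on a six-thymidine spacer, in low ATP, for 20 hours.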